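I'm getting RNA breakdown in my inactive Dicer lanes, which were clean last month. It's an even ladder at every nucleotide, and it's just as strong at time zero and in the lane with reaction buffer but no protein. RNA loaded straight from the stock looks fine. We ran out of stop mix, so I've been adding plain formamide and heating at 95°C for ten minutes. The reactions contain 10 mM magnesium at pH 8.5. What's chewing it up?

Almost certainly it's the magnesium, during your heating step. At 95°C and pH 8.5, 10 mM magnesium rapidly cleaves the RNA backbone, giving an even ladder. Your old stop mix presumably contained EDTA, which prevented this. That explains why the damage needs neither protein nor incubation, and why the stock looks fine.

- Remake the stop mix with 95% formamide, 25 mM EDTA and a trace of bromophenol blue. For 10 mL, use 9.5 mL formamide and 0.5 mL of 0.5 M EDTA at pH 8.
- Add at least an equal volume and mix before heating, so that EDTA comfortably exceeds magnesium.
- Heat for two to three minutes at 95°C, or five at 70°C if that denatures your substrate, then put the tubes on ice.

To confirm it, split RNA in reaction buffer three ways: plain formamide with ten minutes of heating, plain formamide unheated, and EDTA stop mix with the same heating. Only the first should give the ladder. If the unheated sample is also degraded, remake the reaction buffer and use fresh deionized formamide.

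Nothing here implicates your inactive Dicer, but repeat any wild-type measurements made with plain formamide, because those products were damaged too.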